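This guidance is for interpreting small-angle light scattering from samples sheared between transparent rheometer plates (rheo-SALS). Streaks along the vorticity axis, near 90° and 270° to the flow, are usually read as domains elongated along the flow. However, the apparatus can produce similar streaks, even under crossed polarizers. Counting them as sample scattering overstates alignment and can suggest it where none exists.

In a parallel-plate cell with a glass lower plate, streaks can appear and disappear as that plate turns with no sample loaded, so a single blank can miss them. Such streaks come from the fixture or optical path. Dust or contamination is one possible source, while scratches or stress birefringence in the glass are others.

Before assigning a structure, image the empty cell through a full turn of the lower plate, using the measurement's beam position, polarizers, exposure and gain. If streaks appear, first try cleaning the optics or choosing a clear plate position, then repeat the blanks and rerun one sample to see whether its pattern changes.

One way to handle remaining artifacts is to mask their sectors before calculating intensity against azimuth. Take the sector widths from the blanks, and keep the mask and the band of scattering vectors fixed across compared images. Masking also discards any real signal in those sectors, so state which angles are excluded.

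Features away from the streaks can remain measurable. In concentrated cellulose nanocrystal suspensions under large-amplitude oscillatory shear, a four-lobed pattern survives masking. At lower concentrations, it can be impossible to distinguish lobes from streaks and background. Report lobe angles only where all peaks are reproducibly identifiable, and describe the rest as unresolved, since they could be hidden, weak or absent.

The artifact can occur with a glass lower plate, a quartz upper plate, crossed polarizers and oscillatory shear. Blanks are cheap, so record them with other fixtures, other polarizer arrangements and steady shear too, rotating the upper plate as well where possible.

The usual structural reading is reasonable when all blanks are clean and the streaks survive cleaning and reloading and respond reproducibly to deformation. Leave those streaks unmasked and investigate them as structure. By default, record rotated blanks first, and mask only the sectors where they show an artifact that you cannot remove.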